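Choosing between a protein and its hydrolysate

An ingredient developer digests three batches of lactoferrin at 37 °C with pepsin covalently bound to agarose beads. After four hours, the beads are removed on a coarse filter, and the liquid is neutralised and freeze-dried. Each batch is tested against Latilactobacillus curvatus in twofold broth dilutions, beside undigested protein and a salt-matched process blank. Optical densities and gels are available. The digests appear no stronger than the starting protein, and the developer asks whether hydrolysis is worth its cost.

Compare the minimum inhibitory concentrations (MICs) as measured, and keep the intact protein unless digestion gives a reproducible advantage.

Such a comparison can mislead when pepsin has been inactivated by heating, typically at 80 °C for 15 minutes. A whole digest can lose most of its potency that way, despite the heat stability of lactoferricin, because its activity may rest on other fragments. In that case, the digest should be remade and stopped at pH 8.0 before it is judged. Here, digestion ended when the enzyme was filtered out on its beads. The material was never heated above the digestion temperature, and a coarse filter lets soluble fragments of all sizes pass. The standard analysis applies.

First, inspect the gels to confirm that digestion occurred. Surviving lactoferrin is antibacterial and could make the two materials look alike.

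Second, verify normal growth in the untreated wells, no growth in the sterile wells, and no appreciable inhibition by the process blank.

Third, put every concentration on the basis of starting protein, so that salt in the dried hydrolysate does not count as active material.

Fourth, correct the optical densities for background and apply one endpoint to all samples. For example, define the MIC as the lowest concentration that holds growth to half that of the control or less. Complete inhibition may require more.

Fifth, divide the MIC of the intact protein by that of each digest. A ratio of four or more across the batches suggests a real gain from hydrolysis. Ratios from one half to two lie within a single dilution and do not establish a difference.

If no gain appears, accept the result, since intact lactoferrin can equal or surpass its hydrolysates. Take the undigested protein forward and confirm its activity in the intended food, including any cooking after addition.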